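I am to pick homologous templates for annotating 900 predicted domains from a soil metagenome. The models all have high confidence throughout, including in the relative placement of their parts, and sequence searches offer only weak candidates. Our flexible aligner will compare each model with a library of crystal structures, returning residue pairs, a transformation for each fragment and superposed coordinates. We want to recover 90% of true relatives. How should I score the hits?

Most people would first question the use of predicted structures, but uniformly confident models put that low on my list.

What gives me pause is that the output has several independent fits inside each comparison. Every additional fit is another chance to remove a discrepancy, whether or not the two objects belong together. A score taken afterwards mostly says that they contain similar pieces, which is weak evidence when those pieces turn up everywhere.

Short protein fragments do turn up everywhere. If I simply measured RMSD on the superposed coordinates, a template with familiar fragments in quite another arrangement could look as good as a real relative, and I would pass its annotation to an unrelated protein. Nor can I rely on a bend penalty, since decoys benefit even when bends are restricted.

So the aligner should decide which residues correspond, and a single rigid superposition should supply the RMSD. I'll export the N matched pairs, preferably before any final extension under a rigid distance cutoff, which would shift both length and RMSD. Then I'll read their Cα positions from the input files, subtract each domain's matched-atom centroid and find one proper rotation by singular value decomposition. Every pair stays in the calculation, however far apart it ends up.

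Hits will be ranked by RMSD − mN, lowest first. I'll choose m and the acceptance threshold on labeled pairs to exclude the most unrelated templates at 90% sensitivity, then measure that rejection rate on superfamilies left out of training.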